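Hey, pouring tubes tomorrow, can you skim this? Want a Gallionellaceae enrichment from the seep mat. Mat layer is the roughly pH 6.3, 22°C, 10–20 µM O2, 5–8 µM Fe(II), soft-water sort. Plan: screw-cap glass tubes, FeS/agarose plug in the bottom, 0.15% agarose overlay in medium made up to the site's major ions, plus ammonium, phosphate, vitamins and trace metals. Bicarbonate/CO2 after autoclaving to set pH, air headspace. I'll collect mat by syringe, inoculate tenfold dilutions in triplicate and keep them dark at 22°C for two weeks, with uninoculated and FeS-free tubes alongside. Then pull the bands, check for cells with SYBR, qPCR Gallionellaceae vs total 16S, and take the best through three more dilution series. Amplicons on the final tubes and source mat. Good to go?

The first question is whether these tubes offer the conditions the mat organisms already occupy. Air supplies far more oxygen than the seep does, but ferrous iron diffusing up from the plug consumes it, so cells can grow at whichever depth suits them. Iron near the plug will probably exceed the site's 5–8 µM, but that concentration also falls with distance. FeS can release some sulfide, which might feed sulfur oxidisers, although its low solubility near pH 6.3 makes them more likely to be companions than replacements.

The headspace also draws CO2 out of the medium, which could matter in soft water because chemical iron oxidation accelerates as pH rises. However, screw caps limit that loss. As a rough estimate, even a headspace equal to the overlay volume would raise pH by only about 0.3 units, and iron oxidation pushes the other way. Adding bicarbonate and CO2 after autoclaving avoids the larger loss during heating.

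The supplements have side effects too. Phosphate binds to fresh iron oxides, but the plug keeps supplying iron and the cells need little phosphorus. Ammonium could support nitrifiers, while agarose impurities and vitamins could support heterotrophs. The FeS-free tubes will reveal growth that does not need the plug, and serial transfers dilute organic matter from the mat. Some companions are acceptable in an enrichment anyway.

Finally, iron oxides can form convincing bands without cells, dim SYBR fluorescence and bind extracted DNA. The uninoculated tubes show what chemistry alone produces, and the stain only has to establish that cells are present. DNA loss should affect both qPCR targets broadly alike, leaving their ratio useful for choosing tubes. The final amplicons then check identity against the source mat.

None of these risks looks likely to defeat the enrichment or disguise a failure as success. Confidence in the design is fairly high, although the strain that wins may not be the one dominating the seep. Go ahead and pour as planned.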